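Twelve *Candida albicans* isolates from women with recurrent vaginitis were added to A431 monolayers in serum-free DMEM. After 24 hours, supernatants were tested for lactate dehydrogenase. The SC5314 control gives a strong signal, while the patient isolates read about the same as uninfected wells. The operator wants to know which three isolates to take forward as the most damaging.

The usual approach is to infect in the cells' own DMEM and trust the positive control, but SC5314 filaments where most vaginal isolates barely do. Without hyphae, they can falsely appear harmless.

Before choosing any, repeat with serum-free, phenol red-free RPMI-1640 in both the wells and the inoculum. Give one yeast per 100 epithelial cells for 24 hours at 37°C in 5% CO₂. Look for hyphae, and expect about a tenth to a third of the control's damage. Select the three that read consistently highest above background in independent runs.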